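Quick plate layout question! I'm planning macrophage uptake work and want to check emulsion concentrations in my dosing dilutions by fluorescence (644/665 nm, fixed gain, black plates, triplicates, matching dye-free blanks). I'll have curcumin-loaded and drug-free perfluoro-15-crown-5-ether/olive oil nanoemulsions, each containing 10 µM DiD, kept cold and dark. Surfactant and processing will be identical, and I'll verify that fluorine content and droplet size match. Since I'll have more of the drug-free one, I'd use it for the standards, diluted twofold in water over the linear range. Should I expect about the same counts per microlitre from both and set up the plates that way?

Curcumin absorbs in the blue and emits mainly in the green, so it should contribute little signal or absorption at 644/665 nm, and your dye-free blanks cover residual background. Matching droplet size and fluorine content takes care of most differences in scattering and emulsion amount, while cold, dark storage limits degradation.

All of that could check out, though, without DiD being equally bright in the two preparations. Neither DiD nor curcumin dissolves appreciably in the crown ether or in water, so both crowd into the olive oil and surfactant layer. Curcumin's concentration around the dye will therefore be much higher than its concentration in the vial suggests. At that proximity it could quench DiD or alter its packing and local environment, none of which requires spectral overlap. As an antioxidant, it might also protect the dye from oxidation in the oil. I can't predict the size or direction of the net effect, and it may be small, but adding 10 µM to each does not guarantee equal counts.

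Your planned controls would miss such a difference. The blanks contain no DiD to be affected, and fluorine content says nothing about dye brightness. Diluting in water mostly moves droplets apart while leaving their contents together, so both emulsions could give beautifully linear responses with different slopes. Reading the loaded samples against drug-free standards would then produce a consistent concentration error. If you adjusted the doses accordingly, you would give the macrophages unequal amounts and might attribute the result to curcumin.

Having less of the loaded emulsion is only a small obstacle, because a twofold series uses about twice the material needed for its top point, and that point need only sit just above your highest dosing concentration, within the linear range. Testing whether one curve could serve for both would take nearly the same effort as running both.

Lay out the plates with a separate standard series for each emulsion, using fewer points for the loaded one if supply is tight, and read each dosing dilution against its own formulation.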